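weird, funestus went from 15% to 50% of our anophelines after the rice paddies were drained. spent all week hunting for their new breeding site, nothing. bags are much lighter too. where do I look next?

Look at your catch sheets, because there probably isn't a new site. Lighter bags suggest that draining removed the paddy breeders, typically gambiae complex, and left funestus much as it was. Fifteen funestus among 100 anophelines is 15%, and the same fifteen among 30 is 50%.

Compare funestus per trap night before and after drainage, using the same traps and houses. If that's flat or down, call off the hunt.

If it has really risen, or you want the existing source for control, dip along the vegetated edges of lasting water, such as the drainage canals, swamps, ponds and slow streams. The larvae stay submerged after disturbance, so pause between dips. Confirm some adults by PCR as well, since other members of the funestus group look alike.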